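Anyone loading fluorescent cargo into vesicles, the tiny membrane sacs that cells shed, would assume that spinning away the unloaded excess improves the experiment. Yet with a small preparation, one ultracentrifuge run can erase nearly all the signal, probably because few vesicles are recovered. A working carrier then looks useless.

Botanists place similar trust in software that outlines leaf cells. It can report shapes that are too small and round, probably because it misses or splits large, lobed cells, so a mutant with extra lobes passes for normal. In both cases, a routine handling step seems to decide what is left to measure.

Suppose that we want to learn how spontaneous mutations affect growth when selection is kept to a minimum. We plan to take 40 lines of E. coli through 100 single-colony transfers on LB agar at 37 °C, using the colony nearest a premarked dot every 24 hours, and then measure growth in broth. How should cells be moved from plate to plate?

Here too, a little material will stand for the whole, and if collection favors one kind, the result inherits that preference. The transfer tool is our centrifuge or software, and the untouched cells are our lost vesicles or overlooked shapes. The dot randomizes which colony we use, but not which part.

That matters because a colony's rim probably rewards rapid division, while its starved middle rewards endurance. Center picking exaggerates the decline in growth, and edge picking understates it. And whereas a botanist can return to the images, our sample founds the next generation, so the bias has to be prevented at each transfer.

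Where cells are taken from is itself a selection: center-picked lines become slower growing and more stress tolerant than edge-picked ones. Lift the entire chosen colony, rim included, without touching its neighbors. Vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, and promptly streak from that suspension, at a dilution that gives well-separated colonies in a pilot.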